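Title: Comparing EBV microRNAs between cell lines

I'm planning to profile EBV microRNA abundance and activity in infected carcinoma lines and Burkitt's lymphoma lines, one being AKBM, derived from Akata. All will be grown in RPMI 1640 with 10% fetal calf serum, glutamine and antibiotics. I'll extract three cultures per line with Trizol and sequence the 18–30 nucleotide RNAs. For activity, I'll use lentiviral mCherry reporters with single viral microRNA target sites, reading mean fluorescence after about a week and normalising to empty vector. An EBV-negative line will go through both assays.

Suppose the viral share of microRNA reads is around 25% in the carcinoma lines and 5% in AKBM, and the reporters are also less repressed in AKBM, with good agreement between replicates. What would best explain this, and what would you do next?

Sequencing and reporters agree here despite relying on different chemistry, so any artefact would need to affect both. Biology offers a ready explanation: EBV-infected carcinomas express BART microRNAs strongly, whereas Burkitt's lines with restricted latency generally express less.

The culture step deserves consideration because Akata cells can lose EBV episomes, and ordinary RPMI, serum, glutamine and antibacterial antibiotics do not select for their retention. Uninfected cells would dilute both viral reads and mean repression. However, assuming similar host microRNA content, reducing 25% to 5% would require roughly 85% of cells to be virus-free. Some loss is plausible, but loss on that scale is less likely than the lineage difference, unless the stock has been passaged extensively.

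The remaining steps offer weaker alternatives. Trizol can lose low-GC microRNAs from small inputs, and adapter ligation favours certain sequences, but neither should shift the whole viral pool fivefold or affect reporters. Lentiviral dose and promoter strength can alter repression, while stable mCherry delays its appearance, but low-dose transduction, empty-vector normalisation and a week's wait should limit these effects. None would alter the sequencing.

The best explanation is therefore genuinely lower viral microRNA abundance in AKBM, chiefly from lower BART expression, giving weaker repression. Next, inspect the existing mCherry histograms: a uniform shift supports this reading, whereas separate repressed and unrepressed populations suggest viral loss. Confirm the infected fraction by EBER staining, then measure EBV genome copies, BART transcripts and selected microRNAs per cell to distinguish gene dosage from expression.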